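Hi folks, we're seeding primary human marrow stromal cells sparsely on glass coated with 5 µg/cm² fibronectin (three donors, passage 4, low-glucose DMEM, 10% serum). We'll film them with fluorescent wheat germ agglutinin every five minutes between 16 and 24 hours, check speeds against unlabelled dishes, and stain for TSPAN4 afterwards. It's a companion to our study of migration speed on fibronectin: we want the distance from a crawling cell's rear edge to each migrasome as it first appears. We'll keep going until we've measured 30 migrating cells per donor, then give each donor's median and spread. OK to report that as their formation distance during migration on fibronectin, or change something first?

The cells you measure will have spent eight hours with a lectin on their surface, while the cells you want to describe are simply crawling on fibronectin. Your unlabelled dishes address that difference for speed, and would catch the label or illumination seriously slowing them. TSPAN4 staining then supports the identity of the structures, which a general membrane label could not do alone. Those are proportionate controls for a descriptive measurement.

Could the choice of surface or cells make the number misleading? Another coating might give more migrasomes or different distances, and cells that stay put might behave differently from those that crawl. But you are claiming a distance during migration on fibronectin, alongside speeds on fibronectin. Changing the coating or adding stationary cells would answer a different question. If few cells form migrasomes, you will film more fields, but because you continue to 30 per donor, the sample will not shrink.

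Timing is a modest limit. At half a micrometre per minute, the rear edge travels about 2.5 micrometres between frames, and a median will resist the occasional abrupt tail retraction. Sparse seeding lets you assign fibres to their cells, and separate summaries keep donor variation visible.

Go ahead as planned and report each donor's median and spread as the formation distance during migration on fibronectin, stating the label and the five-minute interval.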